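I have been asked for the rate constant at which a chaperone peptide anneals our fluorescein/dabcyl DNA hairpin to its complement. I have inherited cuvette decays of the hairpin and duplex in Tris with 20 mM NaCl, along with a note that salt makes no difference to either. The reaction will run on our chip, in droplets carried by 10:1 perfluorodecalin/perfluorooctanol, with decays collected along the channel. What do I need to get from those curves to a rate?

My rate will only be as good as my reference decays, so I should not simply inherit the buffer. In this carrier, low salt can distort a hairpin's decay even when salt does nothing in a cuvette. The interface seems responsible, though the mechanism is unresolved, and my fit could read that distortion as annealing.

I will start with 1 µM hairpin and put 25 mM Tris at pH 7.5, 150 mM NaCl and 0.2 mM MgCl2 in every aqueous inlet, prediluting peptide and DNA to avoid aggregation. That salt level rests on one system, so I will compare droplet and cuvette decays for hairpin and duplex, with and without peptide. If they disagree, I will raise salt in both until they converge. I must also confirm that the peptide still binds and that equilibrated samples look identical along the channel.

Then I can fit F = (1−α)F_start + αF_product, convolved with the instrument response, using fixed, normalised references. The product fraction α, plotted against distance divided by measured droplet speed, gives the progress curve for my rate.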